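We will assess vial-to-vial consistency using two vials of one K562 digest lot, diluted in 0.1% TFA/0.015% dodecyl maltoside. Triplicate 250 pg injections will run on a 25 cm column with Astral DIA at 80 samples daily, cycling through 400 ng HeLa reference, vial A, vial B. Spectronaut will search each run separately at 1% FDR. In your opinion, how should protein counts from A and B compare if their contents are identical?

Identical vials should give similar counts only if their injections have similar histories. Here, A always follows 400 ng of HeLa, a load 1,600 times its own, whereas B follows just 250 pg.

The question is whether enough HeLa remains in the needle, valve and column to matter. Carryover of 0.01% would add the equivalent of 40 pg, and 0.1% would add 400 pg, more than the sample itself. That is a plausible rough range for an 18-minute cycle with little washing time, although the residue will favour sticky peptides. The Astral readily detects such amounts, and counts at 250 pg still rise steeply with input. Both digests are human, so HeLa peptides will reinforce shared proteins and add others. Separate searches and 1% FDR cannot remove them, because they are correct identifications. B should receive much less, since A's run acts as a wash.

Vial A should therefore give consistently higher protein counts than B despite identical contents, and tight triplicates could make this look like a real vial difference. Run the HeLa after all the low-input samples, or follow it with washes until a diluent blank is clean, and balance the order of A and B. Swapping their positions should move the excess to B.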